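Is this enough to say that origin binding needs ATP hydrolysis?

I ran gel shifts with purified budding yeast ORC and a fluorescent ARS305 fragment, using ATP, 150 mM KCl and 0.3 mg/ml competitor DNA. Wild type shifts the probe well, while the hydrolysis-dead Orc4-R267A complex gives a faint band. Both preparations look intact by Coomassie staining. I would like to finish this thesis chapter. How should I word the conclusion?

Best answer: Those lanes cannot support that claim, because R267A has a binding defect of its own. Its reputation for normal binding rests on footprinting with little salt or competitor. In gel shifts as stringent as yours, expect ATP to raise wild-type binding about sevenfold and do nothing for the mutant.

The lane you need is wild type with ATPγS. That curbs hydrolysis without changing the protein, and usually gives about as much shift as ATP.

Repeat the gel below saturation, giving each protein ATP, ATPγS or no nucleotide. Pretreat the last mix with apyrase before ORC goes in. Add an Orc1 Walker A control and a probe with its ORC site disrupted. If incubations are long, measure ATPγS turnover too.

For every lane, divide the single-ORC signal by that signal plus free probe, then set wild type with ATP to 1. If wild type with ATPγS stays near 1 while R267A stays near its nucleotide-free level, write that the mutation impairs ATP-stimulated binding and that lost hydrolysis does not explain this.

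The defect is documented at just one origin, so let these lanes settle it for your fragment.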